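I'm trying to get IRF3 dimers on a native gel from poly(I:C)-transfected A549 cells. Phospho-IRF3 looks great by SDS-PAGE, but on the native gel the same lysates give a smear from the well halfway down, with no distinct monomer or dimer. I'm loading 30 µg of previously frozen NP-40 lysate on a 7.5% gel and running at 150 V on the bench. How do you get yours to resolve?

My best bet is missing deoxycholate in the cathode buffer, made worse by a warm run. IRF3 tends to smear without it, even when activation is good. I'd use this setup:

- Use a 7.5% gel without SDS and 25 mM Tris, 192 mM glycine, about pH 8.4. Add 1% sodium deoxycholate to the cathode chamber only.
- Pre-run at 40 mA for 30 minutes, then run at 25 mA per mini-gel for about an hour, in the cold room or on ice.
- Make fresh NP-40 lysate with protease and phosphatase inhibitors, and clear it at 16,000 g for 15 minutes at 4°C. Freezing can aggregate protein, and DNA or debris causes streaking from the well.
- Load about 10 µg in Tris, glycerol and bromophenol blue, without SDS, reducing agent or heating.
- Soak the gel in SDS running buffer for 30 minutes before transfer, then probe for total IRF3.

Run fresh and frozen lysates side by side at 10 and 30 µg, which will show whether freezing or loading matters. Include mock-transfected cells, and get their monomer sharp first. The dimer should appear above it around 3 to 6 hours after transfection.

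If it still smears, treat the lysate with Benzonase and magnesium, then spin again. Phospho-Ser386 plus nuclear translocation is a good fallback for showing activation.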